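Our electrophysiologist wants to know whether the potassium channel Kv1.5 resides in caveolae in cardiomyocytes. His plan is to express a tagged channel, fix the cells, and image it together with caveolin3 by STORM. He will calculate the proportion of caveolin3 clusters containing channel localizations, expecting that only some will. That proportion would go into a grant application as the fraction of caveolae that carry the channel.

A quick count could present a channel that barely accumulates at caveolae as a resident of some of them. In unroofed fibroblasts viewed by STED, caveolar EHBP1, when tagged, overlaps about a fifth of caveolae, and an overexpressed dynamin2 mutant that mainly labels clathrin sites almost matches it. Those figures need not hold for heart cells or STORM, so he needs his own comparison.

He should add clathrin as a third label and see whether the channel gathers there. Next, he should score several hundred separate caveolin3 clusters across several cells, all distant from clathrin, trying a 150 nm edge gap first. The decisive control is a set of same-sized, caveolin3-free surface membrane patches just as distant.

If clusters do no better than patches, he should report no detectable association away from clathrin and leave the nearby overlap open. If they clearly do better, he should stain native Kv1.5 and correlate it with electron microscopy, for example on platinum replicas of unroofed cells. Until then, the application should describe caveolar residence as a hypothesis.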